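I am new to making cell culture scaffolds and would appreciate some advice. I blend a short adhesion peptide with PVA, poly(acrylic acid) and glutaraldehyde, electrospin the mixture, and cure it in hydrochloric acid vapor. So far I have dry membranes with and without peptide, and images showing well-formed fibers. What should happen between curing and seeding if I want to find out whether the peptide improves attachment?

The order of the soaks matters most. Start by immersing both sets, still dry, in 1 M NaOH at room temperature for 12 hours, handling it as a corrosive. This lets the fibers keep their peptide. Starting with water or medium lets it leak away, and essentially the whole adhesion benefit goes with it, although nothing looks damaged.

Follow the base with medium washes until the pH settles at that of unused medium. Secure the membranes in wells, allow 12 hours of UV exposure, and finish with 6 hours in medium at 37 °C. For eight-well plates, use 30,000 to 100,000 cells in 500 µL each.

Several hours later, agitate at 50 rpm for 10 minutes, then compare bound and floating cells between sets. Skipping agitation hides the effect because cells settle loosely on PVA anyway.

The evidence comes from one recipe: 10% PVA, 0.2% poly(acrylic acid) and 2% glutaraldehyde, with 100 µg/mL peptide. Verify yours by checking that treated membranes keep a fluorescent peptide through a day in water, using pH-matched standards.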